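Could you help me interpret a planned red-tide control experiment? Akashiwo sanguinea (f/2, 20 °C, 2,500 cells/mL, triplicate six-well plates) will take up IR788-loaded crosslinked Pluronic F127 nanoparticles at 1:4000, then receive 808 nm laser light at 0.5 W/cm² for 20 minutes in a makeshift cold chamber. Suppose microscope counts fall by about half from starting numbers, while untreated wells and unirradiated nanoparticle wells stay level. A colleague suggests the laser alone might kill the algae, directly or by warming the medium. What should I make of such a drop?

If crediting the particles turned out to be wrong, the cause would be something only the irradiated wells experienced, since your controls cannot see that. The laser itself is one candidate, but the algae's chlorophylls and peridinin barely absorb at 808 nm. Water absorbs only about 2% per centimetre, so your 600 J/cm² deposits roughly 12 J/mL, enough for about 3 °C of warming with no heat loss. Killing half the cells in 20 minutes would probably take temperatures above 30 °C. In clear plates starting at 20 °C or below, neither direct damage nor warming comes close.

The other candidate is the cold chamber, if the controls stay outside it. Chilling could slow swimming and let cells settle out of your sample, or rupture these unarmoured cells if severe. However, A. sanguinea tolerates a broad temperature range, and 20 minutes of cooling well above freezing is unlikely to destroy half of them. Gentle mixing before counting takes care of settling.

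I would therefore read the drop as light-activated killing by the dye-loaded nanoparticles. A fall below starting numbers indicates cell loss, the unirradiated wells argue against particle toxicity alone, and IR788 is the only strong 808 nm absorber present. A laser-only well in the same chamber would answer your colleague directly, and I expect it to stay level. The counts alone won't tell you whether the dye kills through heat or reactive oxygen.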